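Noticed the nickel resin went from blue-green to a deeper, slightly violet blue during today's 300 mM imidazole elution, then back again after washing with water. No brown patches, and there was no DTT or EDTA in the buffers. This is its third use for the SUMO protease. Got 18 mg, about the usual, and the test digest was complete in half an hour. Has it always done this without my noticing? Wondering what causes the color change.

Yes, it has almost certainly always done this, and your resin is fine. The color of nickel(II) depends on what is coordinated to it. The chelator on the resin holds the metal through some of its six coordination sites, and water occupies the rest, giving the familiar pale blue-green.

At 300 mM, imidazole takes over those remaining sites, which is also how it displaces your His-tagged protease. Its nitrogen splits the nickel d orbital energies more strongly than the oxygen of water does, so absorption moves to shorter wavelengths and the resin looks deeper blue or violet. Washing removes the imidazole and restores the original color. It is easy to miss with a small bed or different lighting, especially when you are watching the collection tubes.

The changes that deserve attention are browning, which usually means a reducing agent has reacted with the nickel, and fading to white, which means the metal has been stripped. With your usual 18 mg and a complete digest in half an hour, there is no reason to recharge it yet.

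Keep using it as you are. After elution, wash with five to ten column volumes of water and store it in 20% ethanol at 4°C. It is worth reserving this batch for SUMO protease, since traces carried over could cleave a SUMO fusion during a later purification.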